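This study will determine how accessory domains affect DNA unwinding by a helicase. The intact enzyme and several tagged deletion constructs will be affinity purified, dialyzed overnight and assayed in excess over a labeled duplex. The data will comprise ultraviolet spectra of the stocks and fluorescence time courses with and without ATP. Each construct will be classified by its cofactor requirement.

Compare A260/A280 across constructs, and redialyze any that unwind without added ATP before classifying them. Truncated cores may retain nucleotide that the intact enzyme sheds, so identical preparation is an insufficient control. Ratios near 1 will raise suspicion, and dialysis will continue to a plateau near 0.6.

Starting and redialyzed material will then be assayed at equal concentrations, with and without ATP. Activity that vanishes but returns with ATP will be scored as consistent with carryover, an indirect inference with limited precedent. Nucleases and passive melting will be considered if activity persists.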